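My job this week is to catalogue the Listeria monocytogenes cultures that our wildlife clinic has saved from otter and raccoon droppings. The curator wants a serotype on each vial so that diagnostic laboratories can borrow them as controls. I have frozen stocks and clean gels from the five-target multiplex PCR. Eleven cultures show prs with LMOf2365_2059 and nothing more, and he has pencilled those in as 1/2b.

A quick label could send out a 4b or 1/2a strain as somebody's 1/2b control. The 4b clone ST782 gives these bands because it lacks LMOf2365_1900. So do certain 1/2a strains that have shed lmo0737 and picked up LMOf2365_2059. With unfamiliar wildlife isolates I cannot dismiss either, and another gel would just detect the same genes again.

Since I have live stocks, I will send all eleven for complete O and H serology. I need the O panel to catch 4b and the H panel to catch 1/2a, which an O-only test would leave confused with 1/2b. If serology is unavailable, I will have the genomes sequenced and see which serotyped references they cluster with by core-genome typing. That must resolve the clone, since ST782 shares lineage I with true 1/2b. A simulated PCR on the assembly would add no confirmation.

Until then, the vials will say "PCR profile IIb, serotype unconfirmed." If the independent result disagrees with the gel, I will catalogue that serotype and keep the bands as a separate note.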